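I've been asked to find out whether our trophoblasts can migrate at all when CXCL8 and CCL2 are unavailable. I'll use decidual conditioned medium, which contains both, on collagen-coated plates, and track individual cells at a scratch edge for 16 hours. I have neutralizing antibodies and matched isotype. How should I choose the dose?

Cell division could pass for gap closure, but tracking individual cells avoids that.

I would be blocking signals that the cells may normally use. That causes trouble when the aim is to undo an excess: trophoblasts probably need baseline CXCL8 and CCL2, so full blockade can slow them and conceal a rescue. Rescue experiments therefore need titration in treated and control media.

My question, though, is what movement remains without either chemokine. The cells may well slow down, but that can't mislead me, since I am not looking for a return to normal speed. Leftover chemokine is what would spoil the answer.

I'll use both antibodies at one saturating dose, keep them present throughout, and compare the tracks with isotype wells matched for total IgG.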